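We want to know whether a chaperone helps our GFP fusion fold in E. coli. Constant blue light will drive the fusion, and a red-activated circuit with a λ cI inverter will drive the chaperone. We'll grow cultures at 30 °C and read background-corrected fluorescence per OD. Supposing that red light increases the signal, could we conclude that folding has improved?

Extra growth is the obvious objection, but dividing by OD allows for that. I'd look instead at your switch, which turns one protein on by taking another away. An intermediate regulator can affect genes it was never wired to, so its disappearance can pass for a benefit of the output. Your red cultures gain chaperone and lose cI together, and you could credit folding for a rise in expression.

A cI inverter can depress a second circuit that has no designed cI target, by an unknown mechanism. It does so while its own output is off, the reverse of what protein burden predicts. Write down the expected cI level in each condition, then repeat both with the same red sensor, but no inverter and no chaperone. Also run the inverter with only the chaperone gene deleted. If red light brightens this second strain but not the first, the inverter is implicated, and your chaperone needs to beat that increase before you credit it.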